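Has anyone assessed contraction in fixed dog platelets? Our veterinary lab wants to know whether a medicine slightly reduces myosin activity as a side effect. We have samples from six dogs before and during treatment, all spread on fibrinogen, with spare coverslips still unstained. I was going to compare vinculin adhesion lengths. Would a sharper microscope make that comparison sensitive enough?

Probably not, because slight myosin inhibition barely alters adhesion length at any resolution. It loosens the molecular packing, so aim the sharper microscope at that. Use STORM and DBSCAN to obtain vinculin nanocluster area and localisations per cluster area, looking for enlarged, less dense clusters. Use STED to look for fainter myosin IIA clusters and less background-subtracted, integrated actin signal per bundle width. Label and image each dog's pair together. Support for this approach is slim and may not extend to dogs, so first test 3 µM blebbistatin against vehicle, with micropost force measurements alongside.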